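No signal, no sugar: that is the easy reading when an enzyme test misses a carbohydrate in concentrated algal broth. But the carbohydrate can be there, surrounded by other polymers that possibly disable the enzymes. Further purification reveals it.

Veterinary laboratories meet a similar problem when DNA from cat faeces brings along substances that hinder amplification and hide parasites. A preliminary solvent wash reduces the interference. Both tests are hampered by what arrives with their quarry.

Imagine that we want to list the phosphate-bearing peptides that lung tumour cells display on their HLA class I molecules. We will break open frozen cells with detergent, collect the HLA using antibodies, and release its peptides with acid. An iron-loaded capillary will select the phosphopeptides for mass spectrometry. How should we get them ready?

Once again, a scarce target leaves a messy mixture with company that could silence it. The susceptible step is now the conversion of peptides into ions, which detergents and polymers probably suppress, shortening our list. Routine cleanup on water-repelling C18 resin can keep these contaminants while losing water-loving peptides.

Early evidence favours a hydrophilic interaction (HILIC) tip instead. Load it in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. When breaking the cells, add the nuclease Benzonase (100 U/mL) and magnesium chloride (2 mM), since DNA can plug the capillary. Before enrichment, cap the peptides' iron-binding carboxyl groups by esterifying twice, for just 15 minutes each.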